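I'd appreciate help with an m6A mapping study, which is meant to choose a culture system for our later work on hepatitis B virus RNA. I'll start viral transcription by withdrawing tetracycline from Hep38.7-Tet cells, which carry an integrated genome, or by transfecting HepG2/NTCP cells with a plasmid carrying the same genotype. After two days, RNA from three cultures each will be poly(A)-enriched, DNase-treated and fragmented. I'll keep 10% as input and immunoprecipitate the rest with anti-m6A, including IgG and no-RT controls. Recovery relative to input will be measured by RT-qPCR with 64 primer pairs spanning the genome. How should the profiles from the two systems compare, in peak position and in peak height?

Let's draw what sets each axis. Peak position depends on where the methyltransferase finds suitable motifs in the RNA. We have the same viral genotype, transcribed by polymerase II in two HepG2-derived lines, so both the substrate and the machinery are much alike. Peak height is recovery divided by input, so differences in viral RNA abundance largely cancel while the antibody is in excess.

One asymmetry is that plasmid grown in ordinary E. coli carries N6-methyladenine at GATC sites. The antibody can recognise this in DNA, and our primers would amplify it, giving false peaks only in transfected cultures. To matter, though, it must survive both poly(A) selection and DNase in amounts rivalling the recovered RNA. Those steps should remove nearly all of it, and no-RT reactions on the immunoprecipitates measure what remains. A gap of five cycles means only roughly 3% contamination.

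The other asymmetry is transcript mixture. Tetracycline withdrawal mainly drives pregenomic RNA, whereas the plasmid may give a larger share of subgenomic RNAs. Because these overlap, each primer pair averages over several transcripts, and pairs in the terminal repeat combine both ends of the pregenome. This could alter individual heights, but redrawing the profile would require both very different mixtures and very different methylation of the same sequence between transcripts. Modest changes are more likely.

We should therefore expect peaks in the same positions, within the resolution of our fragments and amplicons, with broadly similar input-normalised heights. The strongest shared signal is likely around the HBx and epsilon end of the transcripts. Raw Ct values may differ considerably, but the system making more RNA should not have proportionally taller peaks. With low IgG and no-RT signals, we can choose on practical grounds, using Hep38.7-Tet for consistent induction or transfection if the later work needs easily exchanged constructs.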